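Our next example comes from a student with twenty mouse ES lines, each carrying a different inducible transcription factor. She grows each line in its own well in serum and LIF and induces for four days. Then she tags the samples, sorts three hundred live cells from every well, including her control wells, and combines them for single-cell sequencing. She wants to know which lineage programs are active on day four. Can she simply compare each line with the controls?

Yes, she can. Had those lines shared a dish, we would harvest at about twenty-four hours, because cells with potent factors respond quickly, then divide less, die more, and get swamped by their undifferentiated neighbors. But look at when she mixed them. They grew apart, and every line contributed three hundred live cells, however slowly it expanded. No factor lost its place in the sample. So she keeps day four, leaves out the induced genes themselves, and compares lineage expression with controls to describe the cells alive that day.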